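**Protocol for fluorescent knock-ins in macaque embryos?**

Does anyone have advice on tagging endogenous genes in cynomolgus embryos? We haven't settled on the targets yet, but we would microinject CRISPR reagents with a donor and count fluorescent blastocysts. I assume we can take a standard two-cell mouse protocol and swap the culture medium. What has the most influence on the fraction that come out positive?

Make two changes besides the medium: inject zygotes, and knock down POLQ with CasRx.

Two-cell injection wins in mice, but in cynomolgus embryos it gives a much lower positive fraction than zygote injection. Four-cell injection is poorest, even if you hit every cell. That order is known for CDX2 with Cas9 mRNA and a linear mCherry donor, and it should be your default for other targets too. The knockdown suppresses a competing end-joining pathway and adds something like 25 percentage points.

Use a purified linear PCR donor with arms near 800 bp. In 10 µl of RNase-free mix, bring the donor and both mRNAs (Cas9 and CasRx) to 100 ng/µl each. Bring your targeting sgRNA and four POLQ guides to 50 ng/µl each. For culture, use HECM-9 at 37 °C with 5% CO2, plus 5% FBS from the eight-cell stage.

Schedule your first session for six hours after sperm injection, and put 1–3 pl of that mix into every egg with two pronuclei.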